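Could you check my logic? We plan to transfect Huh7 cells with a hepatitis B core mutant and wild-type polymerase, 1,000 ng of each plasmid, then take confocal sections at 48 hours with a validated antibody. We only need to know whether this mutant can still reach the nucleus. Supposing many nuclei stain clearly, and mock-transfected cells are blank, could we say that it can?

Your helper is plentiful, and a protein in surplus can send things where they wouldn't normally be. In seedlings, an overproduced phosphate transporter strays from its internal compartment to the cell surface, where it probably lets phosphate out. Here, generous polymerase tends to hold core in the cytoplasm, which is why measurements of nuclear accumulation start below one part polymerase plasmid to five parts core.

To mislead you, though, that bias would have to be able to produce your result. It can weaken nuclear staining, but cannot account for its presence, and you aren't claiming a percentage. Keep your mixture, and if the nuclei stain, conclude that the mutant can get there.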